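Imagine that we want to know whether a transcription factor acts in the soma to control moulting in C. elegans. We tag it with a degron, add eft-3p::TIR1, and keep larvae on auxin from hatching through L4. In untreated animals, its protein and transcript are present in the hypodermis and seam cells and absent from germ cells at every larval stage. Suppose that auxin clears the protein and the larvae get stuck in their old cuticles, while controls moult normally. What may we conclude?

Ask yourselves when this experiment would mislead us. Long auxin treatment with this driver can remove a target from germ cells along with the soma. Labs disagree in their results, so anyone whose protein is in both places should measure the germline pool in their own strain. Now look at where our factor lives. It is absent from germ cells for the whole treatment, so there is nothing there to lose. We therefore keep the driver, read the experiment in the ordinary way, and conclude that moulting requires this factor in the soma.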